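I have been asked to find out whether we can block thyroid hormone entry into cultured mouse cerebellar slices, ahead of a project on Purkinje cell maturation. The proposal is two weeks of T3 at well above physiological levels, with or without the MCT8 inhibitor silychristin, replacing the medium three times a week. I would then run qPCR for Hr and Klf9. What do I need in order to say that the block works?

As written, target genes would be my only evidence, and that worries me. In human brain organoids fed this way, two to three weeks of silychristin pushes T3-responsive transcripts above T3 alone. Demanding a decrease there means rejecting an active inhibitor. Mouse slices might go either way, so I need a pilot that also follows the hormone.

I'll set up T3 with and without silychristin at our intended doses and feeding intervals, matching the amount of tissue. Wells with inserts and medium but no slices will show how much T3 disappears anyway. Two to three days after the last full change, I'll measure the remaining T3 by ELISA and calculate fractional loss as one minus the ratio of slice medium to slice-free medium.

The same cultures must supply the viability readings and the RNA. Dying slices would also consume less hormone, and I could easily take that for inhibition.

If healthy treated slices remove less T3 while Hr and Klf9 hold steady or climb, I'll drop the expression criterion and score the block by hormone loss.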